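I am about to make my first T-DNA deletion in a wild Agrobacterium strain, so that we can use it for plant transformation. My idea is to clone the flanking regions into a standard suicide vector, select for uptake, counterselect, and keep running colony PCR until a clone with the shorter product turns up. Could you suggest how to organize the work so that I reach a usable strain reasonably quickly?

Start with that vector, but drop the open-ended screen. At the Chry5 T-DNA, suicide donors can give no detectable crossovers, so hundreds of colonies yield nothing. Conventional exchange works in K599, so treat this as a reason to check your own strain.

At the first sign of a stall, put three samples on selective plates. Cells without DNA should not grow, and if they do, you need a different marker. Cells given a replicating plasmid with the same resistance should give plenty of colonies, or else delivery needs work. Cells given your donor need junction PCR. Verified integrants let you finish conventionally, but no amount of counterselection makes up for their absence.

Your fallback, which can recover the Chry5 deletion, is a border-free pVS1 plasmid carrying sacB and a red chromoprotein. Between its 1-kb arms, place an FRT-flanked cassette encoding spectinomycin resistance and GFP. Select transformants, grow them overnight without antibiotics, and plate on M9 with spectinomycin and 10% sucrose. Verify green colonies lacking red by PCR, then remove the cassette with Flp.

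Once the controls pass and integrants are still missing, stop screening and build that plasmid.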